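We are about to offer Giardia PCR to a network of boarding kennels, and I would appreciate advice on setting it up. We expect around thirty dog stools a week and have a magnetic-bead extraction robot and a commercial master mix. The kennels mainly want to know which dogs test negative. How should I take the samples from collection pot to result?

Spike negative extracts with target DNA first, and pilot a solvent wash if they run over three cycles behind spiked water. For Cryptosporidium in cat feces on the Maelstrom 4800, direct extraction can hide positives, while washing typically saves three to four cycles and preserves detections. Your dog assay needs its own check. Using paired 100 mg aliquots and a fume hood, wash one in 1 mL of 2:1 chloroform:methanol, spin, and extract the dried solids. Keep spiking negatives, since inhibition can persist, and adopt washing if the delay falls and known positives amplify at least as early.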